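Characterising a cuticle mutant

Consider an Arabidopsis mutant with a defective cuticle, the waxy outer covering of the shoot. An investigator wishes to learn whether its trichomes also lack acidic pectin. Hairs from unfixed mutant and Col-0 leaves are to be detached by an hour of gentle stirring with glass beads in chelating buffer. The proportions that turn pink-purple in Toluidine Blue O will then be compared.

The usual approach is to stain briefly and call pale hairs negative, but this confuses speed of staining with composition. Most stirred Col-0 trichomes are pale after five minutes and pink-purple after an hour. The mutant's timing has to be checked, because a different pace could masquerade as a difference in pectin.

Divide one preparation of each genotype in two. Mix 20 µL portions with 20 µL of 0.02% (w/v) aqueous dye, and keep them dark at room temperature for either 5 or 60 minutes. Score roughly 50 hairs per half, pale ones included.

Five minutes is acceptable only if both times give high, similar fractions in both genotypes. Expect the stirred Col-0 to need the hour, in which case every sample gets it.

If the mutant remains mostly pale at both times, try 120 minutes and test another portion with the pectin stain Ruthenium Red. Confirm both dyes on vortexed Col-0, and disregard colour in attached clumps. If that control stains while the mutant takes neither dye, measure pectin chemically before describing a deficiency.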